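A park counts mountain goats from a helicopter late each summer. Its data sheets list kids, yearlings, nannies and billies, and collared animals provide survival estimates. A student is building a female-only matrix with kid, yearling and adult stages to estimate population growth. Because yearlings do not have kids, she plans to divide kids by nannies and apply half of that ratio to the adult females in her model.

**1. Does the yearling column make her ratio trustworthy?**

No. Yearlings of either sex can pass for nannies, and the column holds only those that were recognized. The rest inflate the nanny count by an unknown amount that changes between flights, so she risks underestimating growth.

**2. What should she calculate instead?**

She should use R = kids / (nannies + all yearlings), which stays the same whichever column a yearling lands in. Female kids then equal 0.5 × R × (A + 2Y), where A and Y are modeled adult and yearling females at the same census as the kids.

**3. Why count yearling females twice when they do not breed?**

The ratio must multiply everything in its denominator. The second Y represents yearling males, assuming flights encounter both sexes equally. Imagine 70 nannies, 15 yearlings of each sex and 40 kids, so R = 0.40. Adults alone return 28 kids, and adding yearling females once returns 34. Only 0.40 × (70 + 30) returns all 40.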